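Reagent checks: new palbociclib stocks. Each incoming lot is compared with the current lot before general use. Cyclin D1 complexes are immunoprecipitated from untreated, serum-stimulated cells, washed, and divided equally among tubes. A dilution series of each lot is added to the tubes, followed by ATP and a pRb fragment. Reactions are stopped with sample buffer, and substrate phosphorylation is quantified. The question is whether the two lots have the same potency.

The drug is added after washing and stays in the reaction. Treating cells beforehand is what causes trouble, because palbociclib washes out and apparently leaves active CDK4 p21-free, so cyclin D1 and p21 precipitates disagree. These cells were untreated, so read inhibition directly.

1. Keep ATP, bead amount and reaction time constant, since they affect apparent potency.
2. Subtract control-antibody background and divide by vehicle activity to put both lots on one scale.
3. Fit both curves and compare half-maximal concentrations. Accept the lot if they agree within normal assay variation.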